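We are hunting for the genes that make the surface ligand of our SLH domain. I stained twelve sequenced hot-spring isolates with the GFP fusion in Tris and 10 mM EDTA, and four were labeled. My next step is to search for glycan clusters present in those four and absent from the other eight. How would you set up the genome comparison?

Running that search now could discard the very cluster you want, because some of your eight dark isolates may be binders. EDTA disrupts S-layers and releases lipopolysaccharide, so it can remove surface ligands.

First restain all twelve, splitting each culture into portions with and without EDTA, and score intact cells against controls. Anything specifically labeled without EDTA joins the positive group. Use only isolates dark in both conditions as negatives, and keep those labeled only with EDTA separate. Then compare clusters, allowing for more than one ligand and treating matches as candidates.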